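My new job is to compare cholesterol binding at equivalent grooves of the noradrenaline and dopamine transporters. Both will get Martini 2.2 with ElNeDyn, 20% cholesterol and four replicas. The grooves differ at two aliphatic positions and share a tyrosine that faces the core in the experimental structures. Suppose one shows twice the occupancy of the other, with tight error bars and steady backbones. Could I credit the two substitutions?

Both of those reassurances concern something other than the shape of the binding surface. A restrained frame will look steady whatever its unrestrained attachments do, and small error bars only show that the runs behave alike. A consistent mistake passes both tests.

The attachments here are side chains, which the backbone network doesn't orient. The shared tyrosine can turn out into the lipid and change cholesterol binding considerably. If it spends longer there in one protein, I could read an artefact as selectivity. I'd expect blockage to lower occupancy, but an exposed ring might offer new contacts, so I can't even say which number would be wrong.

I can't credit the substitutions until both grooves have been checked against their atomistic structures. For each bulky residue I'll track the distance from the outermost bead to a core backbone bead, then calculate occupancy separately in native and flipped frames. Where a flip is absent from atomistic runs and either changes occupancy or leaves too few native frames, I'll rerun from the inward orientation with an internal restraint kept on throughout production. Equivalent residues get consistent treatment in both proteins. Only a difference that survives with the orientations correct is worth interpreting.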